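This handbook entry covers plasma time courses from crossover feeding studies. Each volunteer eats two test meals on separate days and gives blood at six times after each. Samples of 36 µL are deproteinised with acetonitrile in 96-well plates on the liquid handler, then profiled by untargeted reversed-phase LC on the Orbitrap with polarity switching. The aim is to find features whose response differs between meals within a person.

A quick solvent-only extraction can make real meal responses look absent by leaving peaks weak and erratic. Protein-bound metabolites are probably lost with the precipitate, in wells just as in tubes.

1. Dispense 4 µL of 10% aqueous formic acid into each 36 µL of plasma, including pools, and treat blanks alike. This gives 1% (v/v). Lower levels fall short, and higher ones bring no extra benefit.
2. Mix for 30 seconds and keep cold. Match the brief contact time across wells so that position does not affect recovery.
3. Only then add 160 µL of cold acetonitrile and mix. Acid dispensed into the collection plate cannot rescue lost signal.
4. Chill for 30 minutes, spin within the plate's rating until clear, and transfer the supernatant, leaving the protein behind.
5. Before first use, compare five pool wells with acid against five without, because the supporting evidence is narrow. Look for higher intensity in both polarities, lower CVs chiefly in positive mode, and intact priority analytes.
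6. Keep one procedure for every visit, since changing extraction can mimic a meal effect.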